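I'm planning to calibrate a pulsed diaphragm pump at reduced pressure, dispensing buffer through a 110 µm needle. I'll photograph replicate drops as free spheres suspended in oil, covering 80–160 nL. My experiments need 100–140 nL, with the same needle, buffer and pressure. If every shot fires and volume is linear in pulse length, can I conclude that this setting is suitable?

Best answer: Flattened drops would spoil volumes calculated from diameter, but yours are spheres.

A soft drive working against a threshold can misbehave when pulses are short, probably because it barely reaches that threshold in time. In these injectors, that limits reduced pressure to about 45–50 nL, whereas full pressure for 10 ms or less reaches about 25 nL. The penalty applies only near the bottom of the range, however, and your smallest dose is twice that limit.

So yes, you could draw that conclusion. For larger doses, reduced pressure is a good choice, with more forgiving timing and better linearity. Fit volume against duration with an intercept, read off the pulse lengths for 100–140 nL, and use them at the pressure you planned.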